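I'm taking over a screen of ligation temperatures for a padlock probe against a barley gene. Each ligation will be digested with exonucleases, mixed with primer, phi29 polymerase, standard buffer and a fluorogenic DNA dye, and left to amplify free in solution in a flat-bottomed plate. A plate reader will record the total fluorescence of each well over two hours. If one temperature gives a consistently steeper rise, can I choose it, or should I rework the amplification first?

The trouble I remember with rolling circle readouts concerns counting individual products on flat streptavidin-coated slides. In standard buffer, a product there can lie spread out, dim and with multiple peaks, and the analysis may lose it or score it repeatedly. For that job I would include 15% PEG 4000 and a control without it.

Here the products stay in solution, and the reader sums light from the well. No software has to decide where one product ends and another begins, so spot shape cannot enter my result. The flat bottom of the plate makes no difference to that.

What I need are the normal controls for a bulk assay. I'll use one master mix, equal probe and target inputs, and replicate ligations. I'll include no-target and no-ligase wells, and compare background-corrected slopes over the same linear stretch, before the signal levels off. That gives me the relative comparison I'm after. I'll keep the standard buffer and choose the temperature with the steepest reproducible rise and clean blanks.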